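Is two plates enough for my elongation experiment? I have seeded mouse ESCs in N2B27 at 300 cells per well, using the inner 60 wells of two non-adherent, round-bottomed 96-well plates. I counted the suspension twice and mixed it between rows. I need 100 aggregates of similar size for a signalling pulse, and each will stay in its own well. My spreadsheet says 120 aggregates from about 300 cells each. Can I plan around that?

The round-bottomed wells are the deciding detail, and they mean your spreadsheet is reasonable. Counting one aggregate per culture goes wrong in hanging drops of N2B27, where about 800–1,000 mouse ESCs typically form several aggregates of different sizes. In non-adherent wells like yours, cells in that same medium settle together and coalesce into one.

Go ahead with 2 × 60 × 1 = 120 aggregates, each starting from roughly 300 cells. That gives you 20 spares for damaged wells and pipetting losses, and there is no need to correct the count or the starting cell number.

At 48 hours, make the routine check that each well holds a single aggregate, and continue keeping them separate so they cannot fuse. Your seeding number is a sensible starting point for elongation, although a new line is worth testing across roughly 200–800 cells. Similar starting sizes will not guarantee similar shapes, because timing matters too, so aim to give the pulse between 48 and 72 hours.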